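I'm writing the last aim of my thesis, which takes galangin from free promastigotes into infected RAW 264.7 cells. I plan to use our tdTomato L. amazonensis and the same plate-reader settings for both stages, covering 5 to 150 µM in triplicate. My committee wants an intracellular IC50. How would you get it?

Get it by microscopy. Galangin yields a fluorescence IC50 with promastigotes, but in macrophage cultures it raises background from around 30 µM and buries the response. Washing and blanking don't remove this, though support for that is limited.

Stain treated and untreated infected slides with Diff-Quik and examine 200–500 macrophages per culture. Multiply percent infected by amastigotes per infected cell, then fit the percentage reduction from control against dose. Reserve fluorescence for doses shown to add no appreciable signal to uninfected cells. Give your committee the counted IC50 alongside macrophage toxicity, because galangin harms the host cells near that concentration.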